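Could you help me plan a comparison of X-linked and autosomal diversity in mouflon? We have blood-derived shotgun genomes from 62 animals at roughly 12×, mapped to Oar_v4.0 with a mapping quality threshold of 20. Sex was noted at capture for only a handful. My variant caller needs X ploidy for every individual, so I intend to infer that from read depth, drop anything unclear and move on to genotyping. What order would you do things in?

Settle ploidy first, because dropping unclear animals could cost you nearly every female. With this reference and filter, expect relative X coverage around 0.74 in females and 0.42 in males, well short of 1.0 and 0.5. Human rules require a confidence interval above 0.80 for females, and your 12× depth won't close that gap.

1. Calculate reads per base for each chromosome and divide the X figure by each of the 26 autosomal figures. Their mean is Rx, and SE is their standard deviation over √26.
2. Plot all animals. Once you see two modes, locate them by k-means with k = 2. The upper one is XX and should be roughly double the lower.
3. Draw two boundaries within the gap. Begin with Rx − 1.96 × SE > 0.65 for XX and Rx + 1.96 × SE < 0.50 for XY.
4. Compare the calls with your capture notes, since these boundaries lack independent validation.
5. Genotype the X as diploid in females and, outside the pseudoautosomal region, haploid in males. Withhold animals that remain undetermined.

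Then estimate diversity using the number of X copies actually sampled.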